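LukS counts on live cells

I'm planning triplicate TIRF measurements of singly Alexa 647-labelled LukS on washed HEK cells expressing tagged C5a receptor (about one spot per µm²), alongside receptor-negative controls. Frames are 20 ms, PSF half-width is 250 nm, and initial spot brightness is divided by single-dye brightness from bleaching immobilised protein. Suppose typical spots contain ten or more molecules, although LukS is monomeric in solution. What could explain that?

The most likely explanation is that LukS is binding to clustered C5a receptors. Each LukS can bind as a monomer, but ten or more occupied receptors within a patch smaller than the optical resolution will appear as one bright spot. The clusters could exist beforehand or form after binding.

Being monomeric in solution is no obstacle to this. Binding confines LukS to the membrane and makes it follow the distribution of its receptor, which can gather in membrane domains or at sites of endocytosis. Contacts between bound LukS molecules might also contribute. These spots would not be complete pores, since those require LukF.

Chance overlap deserves a quick calculation, because unresolved neighbours are counted together. A circle of radius 250 nm covers about 0.2 µm². At one spot per µm², the probability of another spot falling within that distance is roughly 20%, so some spots will be doubles and a few will be triples. Even if all the implied ten or so molecules per µm² were scattered independently, that circle would hold only about two on average, and ten would be very rare. Overlap can stretch the bright end of the distribution, but it cannot make ten the typical count.

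The brightness calibration is also adequate for a difference this large. With matched imaging settings, dye environment might shift the estimate by up to roughly twofold, while bleaching and the weaker evanescent field at the membrane tend to cause undercounting. Using initial brightness and 20 ms frames limits bleaching and motion blur.

If the receptor-negative cells show little binding, you can interpret the spots as receptor-dependent assemblies of LukS. Imaging the receptor tag before and after adding LukS would then tell you whether it occupies existing clusters or brings receptors together.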